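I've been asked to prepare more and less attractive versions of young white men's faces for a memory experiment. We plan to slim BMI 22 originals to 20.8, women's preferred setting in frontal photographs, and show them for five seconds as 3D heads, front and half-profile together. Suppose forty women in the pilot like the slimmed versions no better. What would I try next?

That target was measured under one arrangement and is being used under another. A number can be very precise where it was obtained and still travel badly, since its error bar omits everything held constant. I remember that a mouse lifespan treatment can convincingly seem to slow aging in one cohort and not the next, probably because fitted parameters trade off as husbandry shifts.

What stayed constant behind 20.8 was the frontal photograph. If I blamed a weak manipulation and slimmed further, I could make my "attractive" set less attractive.

For these faces, two-view 3D puts the optimum about 1.4 units higher, roughly at the originals' weight. The reason is unknown. Replacing raters or prototype men moves it only a tenth or two, so neither is a promising rescue.

I would have pilot raters adjust the actual 3D displays in fifteen steps across ±4 units, checking that settings cluster rather than merely average near 22. Then I'd pair that optimum with a clearly distant weight and confirm the attractiveness difference in the same display.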